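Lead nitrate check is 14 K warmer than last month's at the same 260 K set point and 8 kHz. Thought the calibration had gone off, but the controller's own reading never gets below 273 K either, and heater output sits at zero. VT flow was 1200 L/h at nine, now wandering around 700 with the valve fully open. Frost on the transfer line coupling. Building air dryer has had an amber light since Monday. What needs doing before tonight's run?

Your VT line or heat exchanger is almost certainly icing up with wet air from the failing dryer. The controller is 13 K above its set point with the heater off, which accounts for nearly all of your 14 K, so keep the calibration.

Stop spinning normally, remove the rotor, and turn off the heater and cooling. Let the exchanger and transfer line thaw, disconnected from the probe so that meltwater can't blow into it. Drain any water, then purge the lines and probe with dry nitrogen for at least two hours. Report the dryer now and warn other users.

Run tonight on nitrogen boil-off or another verified dry supply, including bearing and drive, with a dew point well below the exchanger's temperature. Twelve hours of VT flow alone needs about 14 cubic metres, more than a standard cylinder holds. Check the room's ventilation and oxygen monitor.

If flow stays low after thawing, look for a waterlogged filter, low supply pressure or a leak. Reseat the frosted coupling anyway, since escaping cold gas can cause that frost.

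Go ahead once you have held 260 K and 1200 L/h for an hour, with the heater working and lead nitrate back at last month's value. Without dry gas, postpone, and check the temperature logs for any cold runs since Monday.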